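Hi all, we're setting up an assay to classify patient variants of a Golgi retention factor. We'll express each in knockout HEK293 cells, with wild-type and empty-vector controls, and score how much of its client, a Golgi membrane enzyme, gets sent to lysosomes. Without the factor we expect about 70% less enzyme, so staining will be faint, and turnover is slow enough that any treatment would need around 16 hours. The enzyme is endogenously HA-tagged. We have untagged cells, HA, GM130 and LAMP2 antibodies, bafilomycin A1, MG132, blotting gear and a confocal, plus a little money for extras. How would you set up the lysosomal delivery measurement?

An enzyme that escapes Golgi retention travels through endosomes to lysosomes, where it and its HA tag are destroyed. The molecules you most want to count therefore vanish on arrival. With only about 30% of the enzyme left, untreated knockout cells could show little HA in LAMP2 compartments despite heavy delivery. A blot would report the loss without revealing the destination, so degradation has to be slowed.

Would bafilomycin do that cleanly? It inhibits the proton pump that acidifies lysosomes, but the same pump acidifies the Golgi and endosomes. Over 16 hours it risks displacing Golgi enzymes even with a functional retention factor, and stalling escaped enzyme before it reaches lysosomes. Wild-type and defective variants could then look alike because the treatment changed the sorting being scored. MG132 is no better, since it mainly targets the proteasome, and prolonged exposure is toxic and depletes the free ubiquitin used in endosomal sorting.

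What would preserve arrivals while leaving the route largely intact? Lysosomal protease inhibitors act without collapsing pH gradients, are generally tolerated overnight, and fit a small budget. Protected enzyme should accumulate where it was delivered, which also helps with the faint staining. Enzyme that is instead shed into the medium or degraded from the ER would not produce this lysosomal gain.

I would buy E-64d and pepstatin A and treat for 16 hours at about 10 µg/mL each, alongside vehicle. Stain for HA, LAMP2 and GM130, using untagged cells to set background. Measure the fraction of each cell's HA within LAMP2 compartments, excluding overlap with GM130 because both crowd around the nucleus. Score each variant by its increase over vehicle, scaled between wild-type and empty vector.

Before running the variants, try this on those two controls. If empty-vector cells gain clear lysosomal HA while wild-type cells retain Golgi staining, proceed with the panel. If they do not separate, the tag may still be getting clipped, so add leupeptin and establish that separation before classifying any patient variant.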